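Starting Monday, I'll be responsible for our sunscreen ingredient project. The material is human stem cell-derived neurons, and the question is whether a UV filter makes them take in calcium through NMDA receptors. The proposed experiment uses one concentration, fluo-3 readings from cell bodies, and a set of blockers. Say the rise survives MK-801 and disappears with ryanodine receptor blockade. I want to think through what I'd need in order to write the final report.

That pattern would tell me what the somatic rise depends on, but I'm being asked about entry. In some cultured rodent neurons, the same pattern can coexist with substantial NMDA receptor-dependent influx. I don't know whether that carries over to human cells and this ingredient, so I'll check any negative MK-801 result with ⁴⁵Ca uptake.

First, I'll expand to several concentrations, since what imaging reveals can change with dose. Each gets four pretreatments lasting five minutes: no blocker, MK-801 at 0.5 µM, ryanodine at 200 µM with bastadin 12 at 2.5 µM, or both treatments. I'll make sure MK-801 blocks a 100 µM glutamate response. I'll read fluo-3 as a percentage of baseline at one and five minutes, in case block emerges late.

Next I'll book the isotope bench. With four million cells per well and the same pretreatments, I'll add 1 µCi ⁴⁵CaCl₂ together with the filter. At ten minutes I'll wash with ice-cold calcium-free medium containing 2 mM EGTA, dissolve the cells in 0.5 M NaOH, and take the samples for scintillation counting.

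I must reserve enough cells to run every pretreatment without the filter as well. MK-801 can depress basal uptake and the store blockers can raise it, so subtracting plain vehicle from everything could create or conceal an effect. My calculation will be:

Evoked uptake = counts with filter and pretreatment − counts with that pretreatment alone.

The store-blocked wells will also show whether any influx continues once release is prevented.

I'll decide separately for each concentration. If MK-801 shrinks the somatic rise, I'll report NMDA receptor involvement. If it doesn't and I can't get uptake data, I'll give the somatic finding and leave entry open. If it reduces neither signal, I'll report no detectable contribution. If it reduces only evoked uptake, I'll report NMDA receptor-dependent influx that the cell-body readings missed.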